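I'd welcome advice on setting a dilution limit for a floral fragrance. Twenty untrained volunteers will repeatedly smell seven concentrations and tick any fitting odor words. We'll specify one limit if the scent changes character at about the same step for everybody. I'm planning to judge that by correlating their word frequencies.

People could mark the same step with different words, as happens with electrically evoked touch, and word correlations would miss it. Check whether your panel does this.

For each volunteer, calculate all 21 distances between concentrations as the square root of the summed squared differences in word proportions. Correlate these between volunteers. Compare distance and word correlations against shuffled concentration labels, overall and within clusters.

If distances beat words and chance, use them to locate the shared jump, and set your limit below it.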